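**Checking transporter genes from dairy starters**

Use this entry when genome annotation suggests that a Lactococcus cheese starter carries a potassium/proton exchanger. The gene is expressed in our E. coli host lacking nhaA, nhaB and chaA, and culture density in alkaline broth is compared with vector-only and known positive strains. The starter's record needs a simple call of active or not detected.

1. Leave KCl out of the tryptone–yeast extract broth, because extra potassium lets vector-only cells grow at pH 8.0.
2. Hold pH at 8.0 with 100 mM HEPES–Tris. Keeping KCl and moving to 8.5 can lose true positives.
3. Measure OD600 after 24 hours at 37 °C, since rescue may start late.
4. Check that all strains grow at pH 7.0 and that the controls separate at 8.0, as this recipe is not widely validated.
5. Repeat negatives with 87 mM KCl, which low-affinity exchangers might require.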